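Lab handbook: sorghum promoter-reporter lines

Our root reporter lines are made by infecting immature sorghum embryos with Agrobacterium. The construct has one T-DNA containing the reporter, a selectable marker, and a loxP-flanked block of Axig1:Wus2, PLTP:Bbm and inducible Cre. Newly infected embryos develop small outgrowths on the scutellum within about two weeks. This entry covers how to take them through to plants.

These outgrowths arise when transformed cells make WUS and BBM proteins and become embryogenic.

1. Confirm the map. Weak Axig1:Wus2 can fail when a separate culture delivers it, because WUS must then stimulate neighbouring cells. That arrangement needs a strong promoter such as PLTP.
2. Keep this construct. Our reporter shares its T-DNA with Wus2, so the regenerating cell supplies its own WUS.
3. Induce Cre and select as usual, because retained morphogenes can disturb development.
4. Check plants by PCR for the reporter and for excision, which can be incomplete.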